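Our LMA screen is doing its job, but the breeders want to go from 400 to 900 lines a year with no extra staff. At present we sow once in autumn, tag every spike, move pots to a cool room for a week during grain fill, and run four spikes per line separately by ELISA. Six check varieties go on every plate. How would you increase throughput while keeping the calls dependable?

I'd move to a two-stage screen, with one pooled assay per line and individual spikes tested only where the call is doubtful. Keep four spikes per line, from different plants where possible, because LMA expression varies more than the ELISA does. Mill an equal number of grains from each, say 10–15, and store the remainder separately. With 20% of lines retested, that makes 900 pools plus 720 singles, almost the same as your present 1,600 samples.

Pooling can dilute one high spike fourfold, so it needs its own cutoffs. Average your existing spike results to choose clear low, clear high and retest bands, then confirm them with real pools from 50–60 known lines, including weak expressers. Set the low cutoff cautiously, since passing a susceptible line is the expensive mistake.

Tagging and cooling then become the limits. Tag only the four spikes you need plus a spare, on three rounds a week, with a tape colour for each date. Split the lines into three sowings of 300, about three weeks apart, so that each batch is smaller than your current one. Keep the last early enough to fill grain before hot weather, or use two sowings of 450 if your season is short.

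Grow all six checks with each sowing, and include a resistant and a susceptible one in every cooling batch to confirm induction. Each plate then needs only a blank and low, near-cutoff and high reference extracts, frozen in single-use aliquots.

If cool room space or moving pots is still the bottleneck, cool detached tillers in buckets of water, after comparing them with pots on about 30 known lines. If labour still runs short, screen only after the breeders have culled on height, disease and grain quality. Whichever route you take, require a low result in a second, independent run before a line goes towards release.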